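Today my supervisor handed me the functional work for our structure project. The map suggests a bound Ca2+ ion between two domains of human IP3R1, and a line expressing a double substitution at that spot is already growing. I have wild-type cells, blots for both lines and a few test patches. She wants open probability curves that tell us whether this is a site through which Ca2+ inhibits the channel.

What would make me trust a negative answer? Overlapping curves in Mg-free 5 mM ATP would not, because saturating free ATP can give an impaired mutant a normal shutdown. Overlap at two IP3 doses would be no more convincing.

So my main condition must sit near the ATP EC50 of around 150 µM. I will use 100 µM Na-ATP with 1 µM IP3 and leave out Mg2+. That should cost little signal, although the curve will slide right. I will span 0.05 to 300 µM Ca2+, going higher if necessary, and put most patches on the wild-type downslope. Afterward come 5 mM ATP for comparison and 10 µM IP3 to confirm any gap. Since ATP binds Ca2+, both recipes need chelator, fresh calculations and measured free Ca2+.

Fitting the limbs separately will tell me whether inhibition alone has weakened. I also want IP3-free controls and puff imaging at equal expression. The precedent is only one site, so I will let my two ATP series show whether ours behaves similarly.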